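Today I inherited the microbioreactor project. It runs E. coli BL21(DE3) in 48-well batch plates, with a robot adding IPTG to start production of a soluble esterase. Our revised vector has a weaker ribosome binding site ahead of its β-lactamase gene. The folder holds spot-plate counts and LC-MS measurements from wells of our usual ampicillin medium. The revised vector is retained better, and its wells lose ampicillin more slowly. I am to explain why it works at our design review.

It would be easy to put the two curves on one slide and say that lasting ampicillin keeps the plasmid in. However, the edit also reduces what each carrier spends on its marker. That could slow the takeover by plasmid-free cells with no drug present. I should not wave this away because the esterase seems far more expensive. Nothing in the folder distinguishes these causes, so the wells I most need are ones that never receive ampicillin.

1. I will lay out eight conditions in replicate, crossing both vectors with ampicillin or none and IPTG or none. Washing the inocula will limit carryover of drug and enzyme. Uninduced wells will show whether production drives the loss.

2. The robot will sample at induction, every few hours and next morning. An endpoint alone could find both populations overrun.

3. I will divide counts on ampicillin agar by counts on plain agar, correcting for dilution. First I must confirm that the plates kill the host and recover both kinds of carrier fully. The revised vector may need 20 µg/mL, because 100 can kill weakly resistant cells.

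4. At each time I will calculate revised minus original retention, once with ampicillin and once without. This comparison decides the matter. Similar gains mean that longer selection is not the explanation, whereas a smaller or absent gain in drug-free wells supports a contribution from it.

5. I will read from the LC-MS time course when ampicillin falls below the host's minimum inhibitory concentration, and compare that with the induction time. Extrapolating a half-life could err in either direction.

If the advantage survives, my slide will call it independent of selection and probably due to lower burden, which remains an inference. Drug stability gets its own slide. I will promise neither permanent retention nor more esterase.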